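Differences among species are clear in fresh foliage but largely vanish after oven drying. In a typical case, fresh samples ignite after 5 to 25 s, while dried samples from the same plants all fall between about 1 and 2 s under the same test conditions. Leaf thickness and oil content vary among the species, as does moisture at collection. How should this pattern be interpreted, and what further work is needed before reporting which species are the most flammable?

The likeliest interpretation is that water drives most of the differences in fresh foliage, through both moisture content and thickness, since thicker leaves hold more water per unit area. However, the dried results do not show that the species are otherwise alike. At 1 to 2 s, the test is probably too severe to separate them, and hand timing errors are a large part of the reading. Oven drying can also drive off volatile oils, removing a real source of difference.

I would do the following, in this order:

1. Plot the existing fresh ignition times against moisture content and water mass per leaf area. If the species fall along one line, water is a sufficient explanation. Consistent departures point to structure or chemistry.
2. Retest dried leaves under gentler heating, for example 20 to 25 kW/m² or a lower heater temperature, aiming for ignition in 10 to 30 s. If samples lie directly on an epiradiator disc, where fine leaves can ignite almost on contact, raise them on wire mesh. Start about 1 cm up, with 370 to 400 °C at the mesh, and check that the slowest species still flames. Very fine leaves may still take only a few seconds, which video can resolve. Keep sample amount, height and pilot position constant, and time from video. If differences reappear, the original test was hiding them.
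3. Air dry leaves to four or five moisture levels and test at each, using at least five plants per species. Comparing species at matched moisture separates water from other traits. Determine moisture on parallel subsamples dried to constant mass.
4. Measure thickness and leaf mass per area, and compare oil content before and after drying. If oils cannot be measured, comparing air dried and oven dried leaves at equal moisture gives a rough check.
5. Record flame duration, mass consumed and, if possible, heat release, because the quickest species to ignite need not burn most intensely. Add whole shoot tests if the ranking will guide planting or fuel management.

For living vegetation, base the ranking on moisture levels typical of the fire season. For litter, use naturally shed leaves. If no further work is possible, report the results as ignitability of fresh foliage at the stated moisture contents, and say that the test could not resolve differences after drying.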